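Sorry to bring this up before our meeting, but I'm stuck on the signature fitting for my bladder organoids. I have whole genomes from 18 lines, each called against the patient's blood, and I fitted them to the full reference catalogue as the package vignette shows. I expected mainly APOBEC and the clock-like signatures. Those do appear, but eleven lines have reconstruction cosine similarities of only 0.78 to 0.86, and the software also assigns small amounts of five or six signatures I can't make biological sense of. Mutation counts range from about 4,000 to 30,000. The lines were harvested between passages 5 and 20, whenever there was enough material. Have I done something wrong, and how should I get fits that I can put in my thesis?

Your approach is reasonable. The odd small signatures are typical overfitting from using the full catalogue. However, cosines that low with thousands of mutations suggest contaminated calls or an input error.

Confirm the genome build, channel order and PASS filtering, then plot the eleven residual spectra against batch, passage and allele fraction. A shared pattern at low allele fraction suggests artefacts, so try a 10 to 15% cutoff. Check for mouse reads from Matrigel, removing any before re-calling. Many common SNPs would suggest mismatched blood.

Then refit with SBS1, 2, 5, 13 and 40, plus SBS18 for culture damage, adding others only where exposure history or residuals justify them. Bootstrap, and aim for cosines above 0.9. If a pattern persists, extract it de novo and report it as unassigned.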